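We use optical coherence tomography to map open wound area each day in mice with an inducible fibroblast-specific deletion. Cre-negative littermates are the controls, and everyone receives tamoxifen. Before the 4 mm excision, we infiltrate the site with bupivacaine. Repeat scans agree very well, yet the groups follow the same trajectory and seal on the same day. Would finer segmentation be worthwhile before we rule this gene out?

Put the effort into repeating the comparison without bupivacaine. Infiltration can delay closure for days and remove the controls' lead even though everyone seals on schedule. No scanner can recover a difference that the drug has prevented from developing.

Randomly allocate deleted and control mice to saline or bupivacaine in the same sessions. Keep tamoxifen constant, and arrange other pain relief for all four groups with veterinary staff, allowing that it too might alter repair.

Express each scanned area as a fraction f of baseline. Each mouse's early score is f(0)/2 + f(1) + f(2) + f(3) + f(4) + f(5)/2. Estimate (deleted − control) with saline minus (deleted − control) with drug, including its confidence interval, and power that contrast from pilot variance. Masking shows up as drug-slowed controls together with a reduced gap.

Reports vary between laboratories, so let these arms establish whether it happens in your model. Follow any deficit with rescue, and check expression and another background before generalising. Meanwhile, describe the gene's role as unresolved, naming bupivacaine as a possible reason that no difference was detected.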